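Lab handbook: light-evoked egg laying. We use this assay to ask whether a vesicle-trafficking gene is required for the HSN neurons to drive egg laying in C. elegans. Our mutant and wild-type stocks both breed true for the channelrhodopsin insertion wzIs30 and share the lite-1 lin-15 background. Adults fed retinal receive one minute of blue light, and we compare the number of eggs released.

1. Assay wzIs30 heterozygotes. Two copies disrupt HSN development in some animals, and a matched control cannot cancel this if the mutant is more susceptible.
2. For each genotype, mate transgene-homozygous males to otherwise identical hermaphrodites lacking the transgene. Their offspring keep the genotype but inherit one copy.
3. Pick YFP-positive late L4 hermaphrodites, because fluorescence excludes self progeny.
4. Inspect HSN cell bodies, processes and vulval synapses in every genotype, because malformed neurons can mimic defective signaling.
5. Cross afresh for each experiment, because selfing regenerates homozygotes.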